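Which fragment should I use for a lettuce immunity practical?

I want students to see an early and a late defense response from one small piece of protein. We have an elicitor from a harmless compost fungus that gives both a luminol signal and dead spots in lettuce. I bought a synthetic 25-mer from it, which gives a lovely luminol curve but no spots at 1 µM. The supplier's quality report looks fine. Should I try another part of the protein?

Try the same part on a carrier first. Even a perfectly made peptide can trigger reactive oxygen species without killing, while that segment kills as a fusion. Moving elsewhere could mean abandoning the right sequence.

Clone your 25 residues behind His-tagged maltose-binding protein (MBP), along with a version carrying four extra native residues at each end. Express them in E. coli, purify on nickel resin, and leave MBP on. Get their masses checked, since losing such a small insert hardly shifts a gel band.

Dilute the whole elicitor across roughly 1 nM to 1.5 µM and pick a dose well above its half-maximal concentration. At that molarity, compare both fusions, your peptide, the full-length fusion and identically prepared MBP on the same leaves. Check days two to five, on three separate occasions. This behavior is documented for just one protein family, so do this before promising your class anything.

If a short fusion kills and MBP does not, use it for spots and the peptide for luminol. Tell students that this does not show that the fragment kills without its carrier.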